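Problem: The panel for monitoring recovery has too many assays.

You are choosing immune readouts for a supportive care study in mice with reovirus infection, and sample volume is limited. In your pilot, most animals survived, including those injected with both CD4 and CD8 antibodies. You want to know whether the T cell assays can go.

The usual approach is to cut T cell assays when double depletion leaves survival unchanged. However, one subset left unrestrained can cause harm, so animals lacking both may fare better than animals lacking either.

Keep the assays until you have compared concurrent isotype, anti-CD4, anti-CD8, and combined groups. Track survival, daily weights, and survivors' tissue virus around week three. Cut them only if confidence intervals exclude meaningful effects for every depletion. Evidence for the reversal is mixed, so check whether your single depletions actually do worse than the combination.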